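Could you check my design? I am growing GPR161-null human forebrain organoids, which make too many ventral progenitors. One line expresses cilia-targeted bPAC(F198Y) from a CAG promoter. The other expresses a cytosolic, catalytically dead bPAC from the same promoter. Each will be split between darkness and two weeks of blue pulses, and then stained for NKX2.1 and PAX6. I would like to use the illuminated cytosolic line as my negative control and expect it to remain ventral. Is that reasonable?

The usual plan treats the cytosolic line as a negative control, which can fail when a strongly expressed cyclase is lit for weeks, because sustained cAMP from the cytosol can also suppress ventral fate. Your cytosolic enzyme is catalytically dead, however, so illuminating it produces no cAMP. Go ahead as planned, and expect that line to stay ventral. Calculate the NKX2.1-positive fraction in darkness minus that in light for each line, and compare the two changes. A larger fall in the ciliary line shows that activating the cyclase there is sufficient to reduce ventralisation.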